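A cell biologist naturally assumes that equally bright cells have swallowed fluorescent dye equally fast. But in fly cells, an actin inhibitor slows both uptake and release, so treated cells catch up during long labelling and the defect vanishes.

Likewise, chilled mouse macrophages displaying less of the fat transporter CD36 can import more fat when warm, possibly by drawing on internal reserves. Both snapshots misreport traffic.

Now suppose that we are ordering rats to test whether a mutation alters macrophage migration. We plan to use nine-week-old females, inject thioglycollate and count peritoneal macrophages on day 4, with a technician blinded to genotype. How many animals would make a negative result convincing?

We are again judging flow by contents, which depend on outflow too. The cavity resembles the dye-filled cell, and as with CD36, we see just one compartment. Extra rats might only sharpen a misleading tie.

In mice, normal late counts can hide defective migration, plausibly because entry and exit slow together. In rats, suspect this and check. Pilot a four-hour lipopolysaccharide challenge against vehicle on day 4, finding a dose that clearly lowers wild-type counts. Then order four arms of roughly 32s²/(ln Q)² animals each for 80% power. Here s is the standard deviation of natural-log counts, and Q is the mutant-to-wild-type ratio of fractions retained that you want to detect. Budget for transwell assays whatever the counts show.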